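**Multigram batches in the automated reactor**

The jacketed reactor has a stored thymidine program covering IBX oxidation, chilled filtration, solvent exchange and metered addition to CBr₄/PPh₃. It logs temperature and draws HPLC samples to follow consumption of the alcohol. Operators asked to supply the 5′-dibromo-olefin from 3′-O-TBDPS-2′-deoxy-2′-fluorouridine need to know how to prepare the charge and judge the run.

1. Charge only the N3-benzoylated alcohol. The unprotected fluorouridine can be lost to a polar byproduct, and longer holds or higher jacket temperatures will not recover it. Reaction of the base with the aldehyde is suspected but has not been shown.
2. Begin its preparation by dimethoxytritylating the 5′-hydroxyl to prevent ester formation. Then give it 3–4 hours at room temperature in pyridine with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine.
3. Work up and free the hydroxyl for oxidation with 3% trichloroacetic acid in dichloromethane plus triethylsilane (3 equivalents, one hour). Follow with a bicarbonate wash and chromatography.
4. Require a 168–170 ppm benzoyl resonance and no imide NH, because these confirm protection.
5. Run a small, shielded batch first, since heated IBX is hazardous and the equipment may affect recovery. A yield a little above half is normal.
6. Judge success by dibromo-olefin formed, because the alcohol also disappears in failed runs. If polar peaks dominate, check that the benzoyl survived before editing the program.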